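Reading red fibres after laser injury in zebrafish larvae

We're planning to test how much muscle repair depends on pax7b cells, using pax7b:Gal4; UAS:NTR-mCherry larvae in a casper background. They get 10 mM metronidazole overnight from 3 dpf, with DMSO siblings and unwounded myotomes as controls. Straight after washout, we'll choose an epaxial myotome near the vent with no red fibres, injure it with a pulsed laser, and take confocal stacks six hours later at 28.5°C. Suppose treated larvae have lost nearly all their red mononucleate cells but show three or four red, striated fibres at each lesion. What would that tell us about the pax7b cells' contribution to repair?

The tempting interpretation is that a few pax7b cells escaped ablation and built new muscle, so it is worth asking how a fibre could become both red and striated in your time window. Survivors are plausible, since nitroreductase killing is rarely complete and UAS expression is often variegated. But they would have to activate, reach the wound, differentiate and assemble aligned sarcomeres. In larvae that takes a day or more. Six hours is far too short for three or four new fibres at every lesion, especially from a depleted pool.

Could they be fibres that inherited mCherry during earlier growth? That happens with this kind of reporter, but you are choosing myotomes without any, which largely excludes it if your before and after imaging is equally sensitive. Casper fish also retain xanthophores, which can express pax7 reporters, and macrophages may carry red debris from the ablation. Neither looks like a striated fibre in a confocal stack.

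What remains is that the fibres were already there and turned red after the pulse. A surviving labelled cell could fuse with one and deliver its mCherry, which would be a real contribution, though not a new fibre. Alternatively, protein released from dying or laser-ruptured cells might enter through damaged membranes. Laser damage can also make muscle autofluorescent, with the existing sarcomeres supplying the stripes. A consistent cluster at each lesion despite almost no red donors makes me suspect damage more than fusion. Your unwounded myotomes cannot separate these, and the DMSO siblings carry both the label and the injury.

I would read them as pre-existing fibres that acquired signal, which tells you neither that pax7b cells repaired the wound nor that they are dispensable. I am confident about their age, less so about the colour's source. Injure some metronidazole-treated, mCherry-negative siblings to test for autofluorescence, and judge dependence by comparing fibre restoration in treated and DMSO larvae two to three days later, using a readout independent of mCherry.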